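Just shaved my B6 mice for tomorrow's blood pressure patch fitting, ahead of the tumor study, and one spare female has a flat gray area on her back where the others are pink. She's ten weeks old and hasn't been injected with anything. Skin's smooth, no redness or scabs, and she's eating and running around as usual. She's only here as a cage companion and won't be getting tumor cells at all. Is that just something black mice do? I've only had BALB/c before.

Yes, that's normal in B6 mice. The gray patch is almost certainly skin where the hair follicles are in their growth phase and making pigment, while resting skin is pink. The cycle gets patchy from around her age, and BALB/c do the same invisibly because they're albino.

She needs no treatment and can stay as a companion. Expect fur to regrow there first, within a week or two, and the skin to turn pink again over a few weeks. Only ask the vet if it becomes raised, sore or scabbed.

Your study mice may develop similar areas, so check tomorrow for stubble that could lift the patches. Later on, feel for a lump before scoring any dark spot as a tumor.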